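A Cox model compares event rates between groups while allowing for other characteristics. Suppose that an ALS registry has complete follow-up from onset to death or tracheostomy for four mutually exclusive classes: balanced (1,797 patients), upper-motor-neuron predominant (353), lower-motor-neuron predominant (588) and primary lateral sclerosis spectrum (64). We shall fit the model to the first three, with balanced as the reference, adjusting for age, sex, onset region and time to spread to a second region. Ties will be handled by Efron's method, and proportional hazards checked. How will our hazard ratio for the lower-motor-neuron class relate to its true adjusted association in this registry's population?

Your hazard ratio responds to how often lower-motor-neuron patients die or undergo tracheostomy compared with balanced patients still at risk, at the same covariate values. With complete follow-up, selective dropout cannot produce that difference.

You might wonder whether omitting the long-surviving primary lateral sclerosis group exaggerates the separation. It could if those patients would otherwise have been in your reference class, but the classes are mutually exclusive, so neither compared group loses anyone. Included as their own class, they would influence your estimate only indirectly, through the shared covariate coefficients and baseline hazard. At 64 of 2,802 patients, about 2%, that influence should be slight. If the two classes truly had equal adjusted hazards, you would still expect a ratio near one.

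Time to spread is measured after onset and may carry part of the class effect, so your estimate compares patients with similar spread times. That defines the association you asked about, although it limits causal or at-onset prognostic interpretation.

Provided the model fits reasonably, your hazard ratio should be an approximately unbiased estimate of the true adjusted association. If most patients have reached the endpoint, its 95% interval will be roughly 10% either side.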